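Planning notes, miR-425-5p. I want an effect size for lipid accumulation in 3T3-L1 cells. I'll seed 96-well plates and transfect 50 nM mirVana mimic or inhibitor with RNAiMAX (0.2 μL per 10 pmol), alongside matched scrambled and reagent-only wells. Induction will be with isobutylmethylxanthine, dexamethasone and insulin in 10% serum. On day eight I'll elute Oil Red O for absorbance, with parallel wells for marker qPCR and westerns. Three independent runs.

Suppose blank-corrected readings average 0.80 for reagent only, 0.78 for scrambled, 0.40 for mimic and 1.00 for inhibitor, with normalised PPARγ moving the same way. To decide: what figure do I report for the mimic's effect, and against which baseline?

Your choice of baseline depends on what each addition does besides its intended job. RNAiMAX is a cationic lipid that can stress membranes, and 50 nM RNA can trigger innate responses or compete for Argonaute. But in a 100 μL well you would use only about 0.1 μL of reagent, a light dose shared by your controls, and adding scrambled RNA changes the reading by just 2.5%. Toxicity would have to remove about half the cells, only with the mimic, to explain your result. Sequence-specific loss is possible, but it wouldn't by itself lower normalised PPARγ, and the inhibitor moves both readouts the other way. That pattern favours regulation of differentiation.

The induction cocktail and serum also drive a round or two of division, and the fat-laden cells that follow lift easily during medium changes, fixation and washing. All wells get the same treatment, though, and losing the fattest cells would mostly lower the control and inhibitor readings, shrinking the mimic's apparent effect. A look at the monolayers before elution will reveal any gross loss.

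Oil Red O also sticks to plastic and undifferentiated cells, and isopropanol elutes that dye along with the dye in droplets. If your blank is solvent alone, some shared background remains. A rough allowance of 0.05 to 0.10 would turn a 49% reduction into 52–56%, so this would make your figure slightly conservative. The transfection lipid itself is too scant, and too long washed away, to contribute.

Report the mimic against its matched scrambled control: 0.40/0.78 is 0.51, or about 49% less Oil Red O staining per well at day eight. Calculate that ratio within each run and give the mean and interval across the three. Show reagent-only as supporting evidence that the control RNA has little effect, and report the inhibitor separately as about a 28% increase, provided its own scrambled control also reads 0.78.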